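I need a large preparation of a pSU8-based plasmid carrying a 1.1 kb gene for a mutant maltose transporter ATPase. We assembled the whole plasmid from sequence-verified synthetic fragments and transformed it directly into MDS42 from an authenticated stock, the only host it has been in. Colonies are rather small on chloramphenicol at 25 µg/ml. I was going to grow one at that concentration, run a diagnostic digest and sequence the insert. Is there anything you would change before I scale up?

A quick verdict that your chloramphenicol is too strong would overlook your host. Routine doses can cause trouble when a pSU8 or pSW vector carries a burdensome insert in a strain containing IS10. Selection can then favour an insertion just ahead of cat, adding 1.3 kb to the backbone, and starting at about 10 µg/ml lowers that risk.

MDS42, however, is a reduced-genome strain free of insertion sequences. Your synthetic DNA has never passed through another strain either, so there is no source of IS10. Go ahead at 25 µg/ml.

Pick several colonies, including small ones, and grow them overnight. Digest the minipreps and check for the expected 2.3 kb backbone and 1.1 kb insert. Sequence the whole insert and its promoter, because a costly gene can still acquire deletions or inactivating point mutations. Freeze a correct clone, inoculate the large culture from a fresh starter, and repeat the digest on the final DNA. Slow growth may call for longer incubation, but you do not need a comparison of antibiotic doses.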